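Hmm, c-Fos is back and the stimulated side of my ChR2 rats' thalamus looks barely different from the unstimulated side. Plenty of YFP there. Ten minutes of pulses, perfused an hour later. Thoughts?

My first bet is that too few cells were driven hard enough, since YFP shows expression but says nothing about light delivery. Your timing is fine, as 60 to 90 minutes suits c-Fos protein. Look first at whether both sides are low or both are high.

If both are low but cortex or the paraventricular thalamus has clear nuclei, the stain worked, so check the fiber track. Blue light only recruits cells within roughly 0.5 to 1 mm of the tip, and counting a whole rat thalamic nucleus can bury a real effect. Recount just beneath the tip against the mirror region. Check that the YFP there includes cell bodies, since stimulating incoming axons may give little local c-Fos. Then measure output through the patch cord and a recovered implant. For the next run, I'd try about 10 mW at the tip with 5 to 10 ms pulses at 20 Hz, alternating 30 seconds on and off for 15 to 20 minutes. Do it awake, because anesthesia can suppress the response.

If both sides are high, handling and arousal are probably masking the difference. Habituate the rats to tethering for three days, and let them settle for two hours in the home cage before stimulating. A YFP-only rat given light is a better baseline than the opposite side, which can be recruited indirectly.

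If the entire section is blank, restain spare sections alongside known positive tissue, with a fresh primary antibody, and keep future postfixation to overnight.

Before using more rats, stain the cortical target of your nucleus. Some thalamic relay nuclei express little c-Fos even when active, so an ipsilateral cortical increase could give you your evidence from tissue you already have. If that's also flat, record light-evoked spikes or cortical field potentials in one animal. A clear response would mean the stimulation works and c-Fos is simply a poor readout here.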